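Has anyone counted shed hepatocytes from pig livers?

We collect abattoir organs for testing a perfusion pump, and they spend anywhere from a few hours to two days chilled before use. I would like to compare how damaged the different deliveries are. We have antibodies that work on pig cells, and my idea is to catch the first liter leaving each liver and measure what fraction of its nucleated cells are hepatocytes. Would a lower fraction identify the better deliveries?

Best answer: It might pick out the worst ones. In rats, severe cold injury delays the release of intact hepatocytes, so early outflow can look better than it does after moderate injury. Make the perfusate accumulated throughout recirculation your leading candidate, mixing and sampling it at a fixed end time before flushing.

Pigs need their own validation. Perfuse fresh, moderately stored and long-stored livers identically, and calculate 100 × hepatocytes / nucleated cells in the initial, recirculated and final flush fractions. Compare deliveries using a fraction that orders all three conditions correctly.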